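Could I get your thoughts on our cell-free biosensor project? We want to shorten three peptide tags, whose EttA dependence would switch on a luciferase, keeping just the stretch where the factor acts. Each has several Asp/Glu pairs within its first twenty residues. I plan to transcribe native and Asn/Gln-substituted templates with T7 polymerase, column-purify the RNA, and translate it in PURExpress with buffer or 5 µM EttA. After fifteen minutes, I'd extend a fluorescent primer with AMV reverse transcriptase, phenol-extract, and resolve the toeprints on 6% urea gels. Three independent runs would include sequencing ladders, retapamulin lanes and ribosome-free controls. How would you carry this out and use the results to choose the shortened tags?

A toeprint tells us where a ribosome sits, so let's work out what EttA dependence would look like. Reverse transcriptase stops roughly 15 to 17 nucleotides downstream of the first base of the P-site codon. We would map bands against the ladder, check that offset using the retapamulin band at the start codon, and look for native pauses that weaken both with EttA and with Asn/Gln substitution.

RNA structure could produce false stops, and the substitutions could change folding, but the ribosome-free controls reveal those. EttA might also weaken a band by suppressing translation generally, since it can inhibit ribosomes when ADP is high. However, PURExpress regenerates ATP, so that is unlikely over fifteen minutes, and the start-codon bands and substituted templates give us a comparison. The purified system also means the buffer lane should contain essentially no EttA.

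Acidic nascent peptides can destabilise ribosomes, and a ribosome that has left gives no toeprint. Could that be happening at the very sites we want? Our tags carry several Asp/Glu pairs within twenty residues of the start, where the chain is short and does little to steady the ribosome. If ribosomes fall off there in buffer and pass through with EttA, both lanes will be blank at that position despite a large effect on output. We could then discard a good tag, or trim to a visible pause and delete the stretch that really drives the switch. Repeats and retapamulin lanes would not reveal this.

We therefore need to hold ribosomes where EttA engages them. EttA needs ATP hydrolysis to leave the ribosome, so the hydrolysis-deficient mutant EttA-EQ2 may capture complexes that otherwise vanish. It will also trap some at initiation, so only internal bands that disappear with Asn/Gln substitution should count.

I would add 5 µM EttA-EQ2 alongside buffer and active EttA on every native and substituted template. A motif-dependent band with the mutant marks a candidate site even when the other two lanes match. We would trim from the C-terminal side, keeping the native start through a few codons past the last such site, and confirm that each shortened luciferase fusion retains its parent's EttA response.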